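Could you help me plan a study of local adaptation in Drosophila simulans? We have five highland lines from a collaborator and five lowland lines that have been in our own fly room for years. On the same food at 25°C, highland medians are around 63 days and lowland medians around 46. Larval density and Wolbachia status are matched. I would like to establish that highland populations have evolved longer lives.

Survival data like yours come from lines that pass down microbes along with chromosomes. Each generation feeds where its parents defecated, so a fecally transmitted virus can persist in one collection for years. Nora virus is common in laboratory flies and usually goes unseen. In D. melanogaster, infection of one stock may make another seem 30–60% longer-lived. That estimate is correlational and may not transfer to simulans, but your altitude groups also have different housing histories, and more replication cannot separate the two.

1. Age flies from all ten lines for at least three weeks, since young flies may carry little virus. Run RT-qPCR for Nora and preferably Drosophila A, C and sigma viruses. Include a positive control and a host reference gene, and check that the assays suit your species.
2. If anything is positive, treat all ten lines alike. Give embryos three minutes in 3% bleach, then two rinses of one minute each in distilled water. Even shared infection matters, as genotypes may suffer unequally. Agents inside the egg, including sigma, will remain.
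3. Restore bacteria through fresh food or cultured commensals. Do not share feces or spent food from untested flies, which could infect the entire panel.
4. Allow at least two generations, and confirm that descendants are negative before collecting experimental adults.
5. Transfer clean lines separately from other stocks, and test old flies from every cohort. Routine flipping appears to bring the virus back.
6. Run at least three independent cohorts with an additional tested wild-type simulans strain as a benchmark. Do not assume 46 days is normal. Record bloating before death as a nonspecific warning.
7. Analyze cohort medians by ANOVA, nesting lines within origin and correcting for multiple comparisons.

If the lowland lines catch up, some removable agent probably caused the gap, although you won't know which. If the gap remains in verified clean flies, begin investigating its genetic basis.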